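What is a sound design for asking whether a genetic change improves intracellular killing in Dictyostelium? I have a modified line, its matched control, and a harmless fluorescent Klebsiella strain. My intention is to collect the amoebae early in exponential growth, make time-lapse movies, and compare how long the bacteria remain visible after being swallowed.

Start by making sure the control is slow enough to beat. Sparse amoebae can destroy Klebsiella in 3–5 minutes, leaving real improvements hard to resolve. Growing them to 2–5 × 10⁶/mL can extend the half-life to roughly 17 minutes while sparing ingestion. Strains may differ, so use your control alone to choose the lowest density giving 15–20 minutes with normal behaviour. Then harvest both lines at that same density and limit your claim to it. Skip this adjustment if the control is already slow or you expect a defect.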